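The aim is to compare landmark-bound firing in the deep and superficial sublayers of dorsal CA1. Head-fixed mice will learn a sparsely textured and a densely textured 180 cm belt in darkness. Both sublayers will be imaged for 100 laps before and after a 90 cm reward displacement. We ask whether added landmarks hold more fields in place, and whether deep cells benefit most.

A standard sublayer-by-texture analysis would treat both learned belts as equally familiar and ignore which came second. In at least one comparable preparation, however, stationary CA1 fields become rare on the second belt as reward following grows, and equal training leaves this bias intact. Always teaching the dense belt last could therefore conceal a landmark benefit.

As this finding is not consistent between laboratories, a few trained pilot mice will be tested on their original belt and, a day later, on a new one. Each mouse's sublayers will be summarised by fractions shifting 0–15 cm (stationary), 16–74 cm (intermediate) and 75–90 cm (reward-following), alongside counts of cells lacking a field in either block.

A negligible change will leave us working from our own baseline. A clear rewardward change will trigger counterbalanced belt order, a first-belt retest group and a group tested after about 700 fixed-reward laps per belt. If it persists in that last group, we will estimate the sublayer-by-texture effect separately for first and second belts.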